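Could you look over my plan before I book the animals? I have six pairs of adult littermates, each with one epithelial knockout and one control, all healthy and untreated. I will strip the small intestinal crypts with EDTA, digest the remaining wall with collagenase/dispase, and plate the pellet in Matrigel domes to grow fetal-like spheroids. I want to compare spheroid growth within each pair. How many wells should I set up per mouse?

Change the seeding first. With the pellet mixed into domes, expect only about a third of mice to yield spheroids, leaving few complete pairs. Letting cells attach on top of gel before covering them should make most or all animals productive.

Set 150–200 µL Matrigel in each well of a 24-well plate. Wash the pellet twice in basal medium (Advanced DMEM/F12 with antimicrobials) containing 2 mM EDTA, then twice in DPBS with 10% serum, spinning at 300 × g for five minutes each time.

Resuspend in liquid EGF/Noggin/R-spondin (ENR) medium, spread 250 µL on each gel, and leave for one hour at 37°C in 5% CO2. This is the step that matters. Gently remove the liquid, cover with 100–150 µL Matrigel, let it set, and add 500 µL ENR with 10 µM Y-27632. Switch to basal medium at 48 hours, feed every other day, and look for clear cysts around day six.

The evidence comes from one laboratory, so pilot a few spare mice, splitting each digest between sandwiches and domes. Those counts will give you your well number.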